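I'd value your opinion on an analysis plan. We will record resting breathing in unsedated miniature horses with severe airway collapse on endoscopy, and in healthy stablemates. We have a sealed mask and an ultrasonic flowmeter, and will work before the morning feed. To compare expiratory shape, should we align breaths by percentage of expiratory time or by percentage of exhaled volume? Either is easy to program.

The two alignments agree only when flow is steady. When a process runs fast and then slowly, scaling it by output stretches the fast portion and squeezes the slow one. A difference confined to the slow portion can all but vanish.

If your affected horses finish each breath with a prolonged dribble of air, volume alignment would pack it into the last few percent of the curve. The groups would look more alike than they are.

I would align by time. In awake dogs with severe bronchial collapse, a quick initial exhalation can give way to a tail lasting about three quarters of expiration, while the flow-volume curve shows no scoop. I can't promise that horses do this, and healthy horses normally have a two-phase expiration, so your stablemates must supply the reference.

Choose five to ten steady breaths per animal, check the zero-flow baseline, and end each expiration at the next sustained inspiration. Plot flow against time, and measure the fraction of expiration taken by the final stretch below 25% of peak flow. Plot remaining volume against time too. If the canine pattern is present, affected horses should empty earlier and spend longer in that final stretch.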